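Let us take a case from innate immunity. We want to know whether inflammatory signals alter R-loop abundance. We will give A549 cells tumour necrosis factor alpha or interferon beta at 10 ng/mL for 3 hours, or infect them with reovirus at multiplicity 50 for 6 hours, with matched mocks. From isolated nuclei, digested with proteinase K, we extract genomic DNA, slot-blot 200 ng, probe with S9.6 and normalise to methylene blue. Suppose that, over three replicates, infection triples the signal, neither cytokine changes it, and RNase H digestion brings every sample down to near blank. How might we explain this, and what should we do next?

I first ask what an S9.6 slot blot assumes. It was built for genomic DNA from uninfected cells, where double-stranded RNA, which the antibody also binds, is fairly scarce. Reovirus breaks that assumption: its genome is double-stranded RNA, viral factories can accompany isolated nuclei, and proteinase K would release their contents. That could plausibly mimic an infection-specific rise.

But to explain a tripling, this RNA would have to supply about two thirds of the infected signal, and it would survive RNase H, which cleaves RNA paired with DNA. Instead, the infected samples fall to near blank like the rest. Unless the enzyme is substantially contaminated with another nuclease, carryover contributes little. Reovirus also has no DNA stage, so viral replication hybrids offer no alternative.

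I therefore read this as a real increase in cellular RNA:DNA hybrids, most likely R-loops. Neither cytokine reproduces it at this dose and time, which suggests something more particular to infection, such as a viral protein impairing hybrid removal or disturbing host transcription. The three-hour treatments don't exclude slower or combined cytokine effects.

Next I'd run a matched time course through six hours, confirming cytokine activity with IκBα loss and STAT1 phosphorylation. I'd compare live with UV-inactivated virus to ask whether viral gene expression is needed, then express individual viral proteins, starting with those that can enter the nucleus, such as σ3, μ2 and σ1s. Finally, DRIP-qPCR or sequencing with RNase H controls would show where the hybrids accumulate.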